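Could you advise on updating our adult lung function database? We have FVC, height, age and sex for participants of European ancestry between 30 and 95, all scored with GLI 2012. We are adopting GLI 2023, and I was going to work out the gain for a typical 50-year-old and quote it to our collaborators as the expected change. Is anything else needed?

That figure would have the wrong sign for some participants. A pooled equation is a fresh fit and can leave the range of the group equations. GLI 2023 held each ancestry's weight constant across ages within each sex, leaving Europeans, who have the largest predicted volumes, dominant in the oldest data. This probably flattened its decline, although refitting has not confirmed the cause.

1. Compute both predictions over your ages and heights, separately by sex. At average height, expect the new FVC prediction to overtake the European one near 78 in women and 91 in men, and sooner in taller people.
2. Convert each record using new percent predicted = old percent predicted × old prediction / new prediction.
3. Give your collaborators the changes by age and sex. Younger adults gain, those near the crossover barely move, and those beyond it lose.
4. Rerun the summary with GLI 2012 Other, which averages the groups while keeping their age curve. If conclusions differ, show it beside the recommended GLI 2023 results.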